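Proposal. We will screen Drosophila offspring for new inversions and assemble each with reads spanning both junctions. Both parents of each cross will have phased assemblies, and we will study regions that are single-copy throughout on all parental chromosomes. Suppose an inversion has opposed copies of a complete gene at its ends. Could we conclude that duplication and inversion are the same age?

Review. Spanning reads answer the usual doubt about assembly artefacts.

Inferring shared timing from a finished structure is risky when successive events can build the same thing. In wild lineages, inversions break between older tandem genes often enough to matter, imitating staggered breaks and making copy divergence merely an approximate maximum age. A single-copy outgroup cannot exclude this, because the gene could have duplicated since the split.

That requires an older pair, however, and here the reference is the parental chromosome itself, which has none. Both changes must have arisen within one generation. The applicants can report them as the same age, without species bracketing or a gene tree.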